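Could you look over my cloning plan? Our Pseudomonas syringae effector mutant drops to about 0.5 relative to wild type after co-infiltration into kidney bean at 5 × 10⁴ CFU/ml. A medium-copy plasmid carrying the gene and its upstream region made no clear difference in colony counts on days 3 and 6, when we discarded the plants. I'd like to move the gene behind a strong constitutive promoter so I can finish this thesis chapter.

Your last harvest fell around the start of the population plateau, when a working plasmid may still show no rescue. A twofold defect can take about two weeks to look corrected, even with the native promoter. Hold off on cloning, especially since strong constitutive expression can handicap wild type too.

Rerun your existing strains with harvests on days 4, 7 and 14, naming day 14 as primary in advance. That schedule has limited support, so confirm that it reaches the late plateau on your wild-type growth curve.

Mix mutant and complemented mutant separately 1:1 with wild type. Take at least three replicates per harvest in three experiments, include empty vector, and score plasmid retention. Analyze log CI, where CI is the recovered test/wild-type ratio divided by the inoculated ratio.

Look for a mutant that stays below 1 and a complemented strain significantly above it, with a tight confidence interval around 1. If rescue remains absent, test whether the construct costs wild type anything in leaves and rich medium, and consider single-copy chromosomal complementation.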